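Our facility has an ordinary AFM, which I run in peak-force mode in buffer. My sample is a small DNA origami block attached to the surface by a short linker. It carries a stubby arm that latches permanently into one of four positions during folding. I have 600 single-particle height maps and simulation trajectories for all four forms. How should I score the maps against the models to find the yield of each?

Your instrument collects one line at a time, and the linker lets the block rock between lines. A whole-image score against motionless models can choose whichever arm position best absorbs the resulting jagged border. Knowing the tip and limiting tilt will not prevent this.

Put the rocking into training data instead. For each snapshot, render a clean map with randomized pose and tip. Render it again with every row independently displaced from that pose, and add noise. Try Gaussian widths of 0.9 nm sideways, 2.5° in tilt and 5° in rotation, limited to 1.2 nm, 5° and 10°. Your slower scan and linker may need larger widths and limits. Be generous, since too little training distortion is the costly mistake.

Using a million or more min–max-scaled pairs, teach a vision transformer to classify and restore the maps, with loss equal to cross-entropy plus 100 times mean squared error. Zero the backgrounds, center, crop and classify your particles. Only then orient each assigned model against its restored map.

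This approach is unproven for your setup, so check it on distorted maps from withheld trajectories and pool any forms it confuses.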